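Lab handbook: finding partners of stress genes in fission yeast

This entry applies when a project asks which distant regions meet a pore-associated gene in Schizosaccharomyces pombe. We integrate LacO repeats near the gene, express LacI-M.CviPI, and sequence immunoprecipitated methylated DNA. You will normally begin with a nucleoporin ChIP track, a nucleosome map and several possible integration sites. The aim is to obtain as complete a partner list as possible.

1. **Measure from each site to the nearest pore-binding peak on either side.** The site closest to the peak is tempting, but in budding yeast, arrays within about 3 kb of an anchor miss most of the distant contacts seen from 6–9 kb. Restricted movement is the probable cause.
2. **Put the discovery array 7–9 kb from the nearest peak.** The slack should let the enzyme reach more of the nucleus.
3. **Build a companion strain at 2–3 kb.** The spacing rule is untested in fission yeast, and this pair lets you check whether it transfers.
4. **Induce both weakly alongside an array-free strain.** Scoring gains over that control in each nucleosome-depleted region separates contacts from background methylation.
5. **Judge the placements by calls beyond 30 kb or on other chromosomes.** Nearby DNA can be strongly labeled even when long-range sensitivity is poor.
6. **Record the anchor distance with every count.** A short list from the close strain alone may reflect placement, so it cannot establish that the gene has few partners.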